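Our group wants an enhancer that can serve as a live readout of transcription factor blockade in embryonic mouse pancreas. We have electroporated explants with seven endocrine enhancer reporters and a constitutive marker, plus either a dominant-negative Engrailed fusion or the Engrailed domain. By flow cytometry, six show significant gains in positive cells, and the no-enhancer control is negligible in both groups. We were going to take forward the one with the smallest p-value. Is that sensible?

First, test an enhancer from an unrelated pancreatic cell type under both effectors, side by side with your candidates. An acinar or ductal element could serve, but only if your factor does not specifically control that element or lineage. Use the same backbone, confirm countable signal, and include several references if possible.

This matters because a repressor fusion can boost many enhancers at once, even against its repressor-only control. A tiny p-value may just mark a very reproducible share of that boost. Your no-enhancer control shows low leakiness but is too quiet to detect it.

Run two independent experiments with about four biological replicates each. For each construct, F is the mean reporter-positive percentage among marked cells with the fusion, divided by that with Engrailed alone. Advance a candidate only if it rises significantly and F(candidate) / F(reference) is clearly greater than 1 in each experiment.

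Look at the raw percentages before choosing, since very low baselines make ratios erratic and high ones cap them. Use your measured background, because no general cutoff is established.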